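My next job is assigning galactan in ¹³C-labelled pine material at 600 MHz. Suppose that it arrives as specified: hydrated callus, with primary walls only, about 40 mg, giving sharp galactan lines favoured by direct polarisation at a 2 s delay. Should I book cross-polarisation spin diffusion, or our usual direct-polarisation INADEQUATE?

The usual experiment counts on the chains moving, and a polymer that is free in one tissue can be pinned down in another. Pine makes me pause, because its compression wood holds galactan in a stiff, disordered state even when never dried. There the broad lines merge with cellulose, and I'd need 30 ms spin diffusion, subtracting opposite-wood slices at the two galactose C4 shifts.

But that trouble requires restricted motion and broad lines. These are wet primary walls, and sharp signals favoured by rapid recycling are direct evidence of mobile galactan. I'll book direct-polarisation INADEQUATE with a 2 s delay and trace the bonded carbons from C1 to C6 as usual.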